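Nine copies of the little Myc tag, on a short linker, reportedly reverse the behaviour of one mutant yeast protein. With them, it worsens defects in completing cell division; without them, it relieves those defects. The mechanism is unknown, but evidently an accessory meant only for detection can decide a genetic result.

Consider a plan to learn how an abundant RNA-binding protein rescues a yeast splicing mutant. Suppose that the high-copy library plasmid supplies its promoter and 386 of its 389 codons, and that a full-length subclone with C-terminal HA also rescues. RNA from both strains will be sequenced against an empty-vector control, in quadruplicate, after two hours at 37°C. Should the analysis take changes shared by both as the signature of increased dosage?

Taking an overlap removes only those artefacts that the samples don't share, and these samples both contain a protein with something added. Additions can disturb old partnerships or start new ones. HA is the counterpart of Myc, while the library protein picks up a tail wherever translation runs into the vector. Different tails sound like independent evidence, yet unrelated ones can both cause suppression. The shared changes could describe an altered protein and be published as the effects of a plentiful normal one.

Because a tag can duplicate a junction's effect, the dosage claim needs testing before any sequencing is booked. Read both insert–vector junctions and translate to the first stop. Clone the full-length, untagged gene, with native promoter and 3′ UTR, into the same vector, and spot it on the same plates as the other three strains. If it rescues comparably, sequence that strain and take the dosage signature from its comparison with empty vector.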